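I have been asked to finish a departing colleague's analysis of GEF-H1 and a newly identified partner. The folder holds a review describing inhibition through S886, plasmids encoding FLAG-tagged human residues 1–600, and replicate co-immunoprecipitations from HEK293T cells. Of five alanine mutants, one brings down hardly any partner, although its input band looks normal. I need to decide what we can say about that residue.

Could the substitution have switched the bait off? That can happen in cells when a mutation increases phosphorylation at a distant inhibitory site. But these constructs end at residue 600, so there is no S886 to phosphorylate and no S886A background to build.

I will do the ordinary analysis, dividing partner by precipitated bait and comparing each mutant with the unmutated fragment. If the loss is reproducible and the mutant folds properly, I will report that this fragment needs the residue for binding, consistent with a contact.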